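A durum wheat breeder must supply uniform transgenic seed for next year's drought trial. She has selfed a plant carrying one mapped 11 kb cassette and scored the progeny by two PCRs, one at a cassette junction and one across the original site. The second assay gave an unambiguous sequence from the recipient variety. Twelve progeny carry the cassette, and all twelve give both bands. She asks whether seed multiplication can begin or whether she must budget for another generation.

The usual reading calls all twelve hemizygous and waits a generation, but it assumes that the flanking band can come only from the intact target. Consider how that band arises.

Wild types have two amplifiable targets and hemizygotes have one. In both, the perfect match can outcompete the homeolog in durum's other subgenome. Homozygotes have none, because the cassette makes the interval too long, but they retain the homeolog. Once mismatched priming copies it, the resulting products carry the primer sequences and amplify efficiently. A band of the expected size can therefore appear in all three genotypes, despite flawless wild-type and water controls.

It follows that the information lies in the band's sequence. Align the target, homeolog and paralogs, put the primers' 3' ends on distinguishing bases, and retain diagnostic positions between them. Attempt both cassette junctions and note any failure.

Next, derive the expected count. Disomic selfing gives 1:2:1, so a carrier is hemizygous with probability 2/3. All n carriers are hemizygous with probability (2/3)^n, about 0.8% for twelve.

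The decisive test is thus to sequence the flanking products from these twelve plants, comparing them with each related copy and the junction's genomic portion. Target sequence supports hemizygosity. Consistent homeolog sequence implies a probable homozygote. For the latter, add 3' mismatches against the homeolog, widening the interval if required, and verify that the band vanishes in those plants but persists in hemizygous siblings. Reserve one homozygote as a negative control.

If only target sequence appears and homozygotes stay missing, choose another event and abandon Mendelian forecasts for this one. A failed junction may hint at a lethal rearrangement, but the evidence for that link is thin.

Before multiplying seed, test about 16 unselected selfed offspring by junction PCR, since resistance could come from an unmapped insertion. A homozygote yields only positives, whereas a normal hemizygote does so with probability (3/4)^16, about 1%.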